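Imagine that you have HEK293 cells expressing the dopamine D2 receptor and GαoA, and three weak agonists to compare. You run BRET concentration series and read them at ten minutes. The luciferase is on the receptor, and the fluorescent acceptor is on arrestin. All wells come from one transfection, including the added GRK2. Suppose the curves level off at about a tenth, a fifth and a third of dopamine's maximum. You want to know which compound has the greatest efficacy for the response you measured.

Before ranking plateaus, ask whether the signal could hit a ceiling while receptors remain to spare. That can happen when D2 BRET reports Gβγ release from GαoA. Each receptor activates many G proteins, so even a feeble agonist may reach 95-100% of dopamine's response, and you need a less amplified assay to tell compounds apart.

Now look at where our labels sit. They are on the receptor and arrestin, so we are measuring recruitment to the receptor itself. GαoA is present, but its amplified activation is not what the sensor reports. We already have the less amplified assay.

Go ahead in the ordinary way, then. Fit each curve with a free maximum, normalise to dopamine, and compare the plateaus with their confidence intervals. Provided the differences exceed the uncertainty, the compound reaching a third has the greatest efficacy for arrestin recruitment at this GRK2 level. Laboratories do not all find the same degree of amplification, so include aripiprazole as your routine control and check that it stays partial.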